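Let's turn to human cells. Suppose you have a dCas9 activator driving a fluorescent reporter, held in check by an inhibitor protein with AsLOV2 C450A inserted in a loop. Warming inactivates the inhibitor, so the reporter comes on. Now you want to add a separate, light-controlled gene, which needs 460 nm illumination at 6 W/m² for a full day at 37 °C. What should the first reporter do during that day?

You should plan for it to come on. Many of you will have reasoned that without the cysteine there is no photoadduct, and therefore no response. That works for carrying a dish to the microscope. Over hours, though, the mutant can reach a lit-like state anyway, probably because its flavin becomes photoreduced.

So multiply irradiance by time. Six watts per square meter for 86,400 seconds is about 520 kilojoules per square meter, and around 350 can be enough in bacteria. Then follow the sign. Light inactivates the hybrid, the hybrid is an inhibitor, and so the output rises.

Does that carry over to human cells and this protein? It hasn't been established, so test it. Keep one plate dark at 37 °C, illuminate another for the whole day, and warm a third in darkness. Include insert-free inhibitor and no-inhibitor wells, and measure the medium's temperature to rule out lamp heating. If light raises fluorescence per cell only with the hybrid, your two inputs are not independent.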